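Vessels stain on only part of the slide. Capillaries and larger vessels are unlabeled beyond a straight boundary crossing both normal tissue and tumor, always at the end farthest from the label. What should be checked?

Check reagent coverage first, because a straight boundary at a fixed slide position means that end is missing a step. On an automated stainer, check that the dispense zone and volume cover the whole section, the rack is level, and any covertile is seated properly. For manual staining, level the tray and use enough reagent to cover the tissue, usually 200 to 300 µL.

Next, look at the counterstain. If it also stops at the line, check dewaxing and bath levels, although low fluid usually affects the label end of upright slides.

To confirm, stain two control sections, one mounted centrally and one at the far end, then repeat with full coverage. Mount centrally until it's fixed, and restain fresh sections before counting vessels.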